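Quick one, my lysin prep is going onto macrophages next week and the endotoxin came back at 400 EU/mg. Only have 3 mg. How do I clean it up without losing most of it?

I'd bind it to a small column and wash with cold Triton X-114, which strips endotoxin while the protein stays put. Use nickel resin if it's His-tagged, or a cation exchanger if it's untagged and basic.

Set your target first. To stay below 0.1 EU/mL on the cells, you need under 10 EU/mg when dosing at 10 µg/mL, or under 1 EU/mg at 100 µg/mL.

1. Use pyrogen-free plastics and buffers made with endotoxin-free water. Try 0.3 mg on a scaled-down column first to check recovery and activity.
2. Load the rest onto about 0.3 mL of fresh resin, since oversized columns cost protein. For cation exchange, load in low salt at least one pH unit below the pI.
3. Wash at 4 °C with 50 column volumes of binding buffer containing 0.1% Triton X-114.
4. Wash with another 30 to 50 volumes without detergent, because leftover Triton harms macrophages.
5. Elute in small fractions with 250 mM imidazole, or about 0.5 M NaCl for cation exchange. Keep every fraction until you've found the protein.
6. Exchange into endotoxin-free buffer on a rinsed desalting column and sterilise through a small, low-binding filter.

If it binds neither resin, use a polylysine endotoxin removal spin column with about 0.3 M NaCl to limit protein sticking. Triton X-114 phase separation also works well (1%, mixed on ice, warmed to 37 °C and spun, keeping the upper phase), but repeated rounds cost protein and leave detergent behind. Don't rely on passing it through an anion exchanger, as basic lysins tend to carry endotoxin with them.

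Recheck concentration, lytic activity and endotoxin, including a spiked sample because cationic proteins and detergent can mask LPS. If it's still high, repeat the wash. On the macrophages, include a mock-processed buffer control and LPS matched to the residual level, so you can tell whether any response comes from the lysin.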